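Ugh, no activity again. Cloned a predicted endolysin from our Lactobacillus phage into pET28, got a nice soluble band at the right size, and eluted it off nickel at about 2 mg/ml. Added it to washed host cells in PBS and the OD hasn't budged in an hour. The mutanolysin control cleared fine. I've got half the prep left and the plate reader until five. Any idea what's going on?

My best bet is that the enzyme is fine and the assay isn't. Many Lactobacillus lysins prefer pH 5 to 6, so PBS can hide their activity. In order of likelihood:

1. The buffer is wrong. Desalt an aliquot to remove imidazole, then try 50 mM sodium acetate at pH 5 and 5.5, and MES at pH 6, each with and without 150 mM NaCl.
2. The wall is hard to attack. Use mid-log cells, since stationary ones often resist, and include frozen and thawed or chloroform-treated cells.
3. It needs a metal. Try 1 mM calcium or 10 to 50 µM zinc, particularly for a CHAP or amidase domain, and avoid phosphate. Add 1 mM DTT separately if it has a catalytic cysteine.
4. The construct is inactive. Check the sequence and start codon, and move the tag to the other end or cleave it.

Today, run the first three on one plate, with cells at OD600 0.8 and enzyme at 10 and 100 µg/ml. Read every two minutes for an hour at 37 °C, with no-enzyme wells for each condition and your mutanolysin control. That needs well under a milligram.

If everything stays flat, run a zymogram with autoclaved host cells, renaturing overnight at pH 5.5, before recloning. Check for a signal peptide too, as some Lactobacillus lysins need it removed for full activity. If the prediction rests only on a database label, which can be wrong, also look for a complete catalytic domain with HHpred and a holin gene nearby.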